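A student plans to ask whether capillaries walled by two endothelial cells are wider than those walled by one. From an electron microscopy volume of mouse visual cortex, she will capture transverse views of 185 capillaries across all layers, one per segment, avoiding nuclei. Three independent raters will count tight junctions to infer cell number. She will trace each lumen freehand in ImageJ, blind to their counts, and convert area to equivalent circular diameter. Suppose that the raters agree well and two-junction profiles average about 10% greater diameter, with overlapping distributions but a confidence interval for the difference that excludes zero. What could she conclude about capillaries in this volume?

My first thought is that an oblique cut enlarges a lumen, so unequal tilt could mimic a size difference. Area grows as one over the cosine of the tilt, but equivalent diameter grows only as the square root of that. A 20 degree error therefore adds about 3%. To produce 10%, the two-junction profiles would need to be tilted by about 34 degrees while the others were cut squarely. She is choosing transverse views within a volume where she can see each vessel's course, so such a consistent imbalance is unlikely. Comparing aspect ratios from her existing traces would reveal it.

I also wonder whether junctions really count cells. One cell wrapping around to meet itself leaves one junction, and two cells leave two. A winding border could occasionally cross the plane more than once, and all three raters might count it alike. But occasional misclassification would mostly blur the groups together. It would have to be common and concentrated in wider vessels to create the difference, and nothing here suggests that.

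I think she can conclude that, in this volume, capillary profiles walled by two endothelial cells are modestly wider on average than those walled by one, by about 10% in diameter or roughly 20% in area. The overlap means that cell number is a poor guide to the width of any individual capillary. This is a sound association in one mouse's fixed cortex, though it does not establish that the extra cell causes the widening.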